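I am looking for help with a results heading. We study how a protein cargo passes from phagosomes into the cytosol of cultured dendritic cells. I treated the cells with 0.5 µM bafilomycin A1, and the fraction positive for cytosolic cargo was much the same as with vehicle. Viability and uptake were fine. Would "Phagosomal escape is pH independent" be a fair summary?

That heading assumes the drug abolished acidification. In dendritic cells, your dose can leave a modest pH drop and allow escape that a weak base would stop. Labs disagree on this, so find out whether it happens in yours.

Start by feeding the cells pHrodo beads matched to your cargo. At intervals through the chase, mark external beads with antibody on ice so you can exclude them, and analyse the live, chilled cells straight away. Include untreated and vehicle samples. Crucially, compare the drug sample with its own time zero, since a signal far below vehicle may still be climbing. Its increase divided by the vehicle increase estimates the residual response.

Then test escape with ammonium chloride alongside your existing conditions. Use just enough to keep the pH signal level, leave it in throughout, and verify that your reporter tolerates it. Persistent escape with confirmed neutralisation supports dispensability, down to whatever change a cargo titration shows you can resolve. A block leaves a role for mild acidity open, though the base also disturbs trafficking.

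Meanwhile, use "Escape is not detectably reduced by bafilomycin A1", and explain that strong acidification appears unnecessary while a need for mild acidity remains possible.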